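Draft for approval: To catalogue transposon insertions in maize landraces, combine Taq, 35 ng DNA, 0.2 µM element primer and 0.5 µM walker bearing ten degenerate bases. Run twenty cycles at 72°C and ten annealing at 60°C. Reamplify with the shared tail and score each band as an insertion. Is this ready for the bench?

Comments: The draft repeatedly offers a step that artifacts need twice and targets need once. Such a difference protects a reaction while the step seldom succeeds, but repetition wears the protection away.

Scarce walker priming probably provides that protection here. Ten cycles at 60°C may let fragments with walkers at both ends accumulate, which could inflate the catalogue. With a short permissive phase, you can expect discrete bands to be true junctions even in maize, so revise as follows.

1. Retain the twenty linear cycles.
2. Use one to three cycles at 60°C, and never exceed five.
3. Dilute 25-fold into 0.4 µM tail primer and run 26 two-step cycles at 72°C.
4. Process single-primer controls for each landrace, and score only when they lack discrete bands.
5. If the walker control bands or smears heavily, reduce the permissive cycles further.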